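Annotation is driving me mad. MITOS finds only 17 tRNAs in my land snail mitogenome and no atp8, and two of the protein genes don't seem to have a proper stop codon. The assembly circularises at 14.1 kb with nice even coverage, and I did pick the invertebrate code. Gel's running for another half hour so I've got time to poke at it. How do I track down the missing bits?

Your assembly is probably fine, as 14.1 kb is normal for a land snail and MITOS often misses these genes. Start by aligning it with a close relative's annotated mitogenome.

- Snail tRNAs often lack an arm or overlap their neighbours. Run ARWEN, relax the MITOS2 E-value and overlap limits, then check the expected positions by eye for anticodon stems.
- atp8 is short and divergent. Search for ORFs of roughly 150 to 200 bp on both strands with table 5, allowing alternative starts, and compare translations with snail ATP8, looking for an N-terminal transmembrane helix.
- The stops are probably just T or TA abutting the next gene, completed to TAA by polyadenylation. Annotate them with transl_except, but check for frameshifts if either protein aligns badly.

Rotate the sequence and rerun too, in case a gene straddles the ends.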